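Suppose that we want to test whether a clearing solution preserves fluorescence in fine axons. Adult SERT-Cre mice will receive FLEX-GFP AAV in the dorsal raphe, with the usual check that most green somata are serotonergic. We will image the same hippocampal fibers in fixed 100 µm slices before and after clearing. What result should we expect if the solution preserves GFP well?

As in projection mapping, a nominally silent gene enters many unintended cells, and its residual activity can make some visible. A few green axons may therefore come from non-serotonergic neurons. This causes error when fluorescence is taken as evidence of transmitter identity, since those axons then exaggerate the serotonin projection.

Here, however, each fiber is compared with itself, and the claim concerns only its GFP. A stray axon contains the same protein and is an equally valid test object.

Expect nearly every segment visible beforehand to remain traceable. Register the two stacks, allow for any change in tissue size, and report the fraction of segments recovered, counting all green fibers.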